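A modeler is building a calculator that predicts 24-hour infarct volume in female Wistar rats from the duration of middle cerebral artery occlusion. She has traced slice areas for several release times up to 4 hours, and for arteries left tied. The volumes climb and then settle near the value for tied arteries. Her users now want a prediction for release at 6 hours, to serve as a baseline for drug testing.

Each volume comes from summing (contralateral area − surviving ipsilateral area) × slice thickness. Let P be that volume under permanent occlusion. Reopening at time t saves an amount S(t) and adds damage H(t), giving

V(t) = P − S(t) + H(t).

A plateau at P implies only that S and H are about equal at the sampled times, perhaps both zero. It places no limit on H later. Once nothing remains to save,

V(t) / P = 1 + H(t) / P.

Any late harm therefore lifts V above P, which a curve capped at P cannot represent. For male spontaneously hypertensive rats, working values of H/P are zero at 2 to 4 hours and about 0.5 at 6 hours. These rest on little data, may include residual edema, and do not hold in all laboratories.

She must therefore measure V(6) and P side by side in her own rats, confirming reflow and sampling 24 hours after onset.

Finally, a drug saving D gives P + H − D. Subtracting this from P yields D − H. Only vehicle controls reopened at the same time isolate D.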